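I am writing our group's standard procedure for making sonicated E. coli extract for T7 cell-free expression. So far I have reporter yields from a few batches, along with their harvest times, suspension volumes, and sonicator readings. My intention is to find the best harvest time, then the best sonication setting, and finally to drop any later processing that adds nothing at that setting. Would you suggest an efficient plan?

Vary sonication energy together with run-off, a warm incubation of the clarified extract, and make the procedure's instructions depend on dose. Run-off can be useless at optimal energy yet restore activity at double that energy. Your sequential plan could therefore delete the step that rescues a harshly lysed batch.

1. Convert your readings to joules per milliliter and estimate the optimum. About 540 J/ml is a starting point for 1 ml portions with a 3 mm probe at 50% amplitude, but calibrate your own setup.
2. Lyse exponential and stationary cells at half, one, and two times that estimate.
3. Add DTT to 3 mM and centrifuge (12,000 × g, 10 minutes, 4°C).
4. Flash-freeze half of each supernatant. Warm the other half at 37°C for an hour and recentrifuge before freezing.
5. Assay all twelve extracts in triplicate (30°C, 20 hours), measuring your real target's soluble yield, because reporters can rank extracts differently.
6. Within each pair, divide yield with run-off by yield without it, and use ANOVA to test whether the effect depends on energy.

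Expect ratios above one at the highest dose. Their size is poorly established, so verify your choice with an independent batch.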